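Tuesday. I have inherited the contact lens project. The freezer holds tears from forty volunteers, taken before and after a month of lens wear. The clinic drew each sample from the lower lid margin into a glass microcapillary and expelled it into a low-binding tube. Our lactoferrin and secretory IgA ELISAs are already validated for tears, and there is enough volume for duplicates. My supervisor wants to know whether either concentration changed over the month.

I should first trace what the tears touched between the eye and the tube, because that decides whether one collection can serve both assays. Tears are often taken up on paper strips or sponges, and such materials can keep back one protein while letting another through. Using the same strip at every visit would not cure that. With samples of that kind, I would split some tears, run one portion through each candidate material and one through none, and choose a collector for each protein by its recovery.

These tears, though, were collected by capillary and stayed liquid all the way to the freezer. There was no absorbent to retain either protein, so I have no materials to compare and no reason to request separate collections.

I will run both ELISAs from the existing tubes as usual. Each volunteer's two visits go on the same plate, in duplicate. I will read concentrations from the standard curves, multiply by the dilution, and report the mean paired change and its confidence interval for each protein.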